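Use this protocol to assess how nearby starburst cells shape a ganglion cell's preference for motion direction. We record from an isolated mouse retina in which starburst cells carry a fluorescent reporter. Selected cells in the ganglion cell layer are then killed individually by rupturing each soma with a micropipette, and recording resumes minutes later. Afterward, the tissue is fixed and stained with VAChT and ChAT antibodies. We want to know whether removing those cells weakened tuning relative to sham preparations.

When an immunotoxin is injected into a living eye, it can kill cells that its antibody never stains, including horizontal cells in another layer. That situation calls for counts through the full retinal depth. Here, each cell is destroyed mechanically under direct view, and antibodies touch the tissue only after fixation. The ordinary local checks are sufficient.

1. Compare reporter images from before and after ablation with the ChAT stain, to confirm that the chosen cells were removed.

2. Inspect adjacent somata and the recorded cell's dendrites, since accidental injury would lie along the pipette's path.

3. Confirm that the ganglion cell still responds reliably to light, because a failing recording can distort tuning.

4. Calculate (preferred response − null response) / (preferred response + null response) before and after ablation, so that each cell supplies its own baseline.

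5. Compare the change with that in time-matched shams, treating animals as replicates. This accounts for handling and drift.

If tuning weakens beyond the sham change and the local checks pass, attribute the effect to removal of those starburst cells.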